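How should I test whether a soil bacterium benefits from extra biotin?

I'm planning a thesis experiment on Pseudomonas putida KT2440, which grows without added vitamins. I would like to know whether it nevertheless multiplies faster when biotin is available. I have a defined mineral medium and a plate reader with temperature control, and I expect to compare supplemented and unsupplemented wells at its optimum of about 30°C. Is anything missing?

A growth-rate difference between two media can be invisible at the optimum and substantial at another temperature. The known example here is Staphylococcus aureus JE2 in biotin-depleted Tris minimal succinate. Giving it 4 nM biotin has no detectable effect at its 37°C optimum, yet shortens doubling by about a third at 30°C. Reports differ among labs, and whether Pseudomonas behaves similarly is an open question, so test it with your strain and medium.

What's missing is a cooler condition. Don't simply copy 30°C, since that is already your organism's optimum. Something like 23°C is a reasonable first try.

Start with biotin-free medium. Wash one overnight culture, dilute it heavily, and divide it between 0 and 4 nM biotin, treating that dose as a starting value. Grow three wells of each at 23°C and at 30°C, and record OD600 until all have passed through exponential growth. Then compare doubling times at each temperature. If the 30°C curves coincide, use the cooler pair to decide whether there is a benefit to pursue.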